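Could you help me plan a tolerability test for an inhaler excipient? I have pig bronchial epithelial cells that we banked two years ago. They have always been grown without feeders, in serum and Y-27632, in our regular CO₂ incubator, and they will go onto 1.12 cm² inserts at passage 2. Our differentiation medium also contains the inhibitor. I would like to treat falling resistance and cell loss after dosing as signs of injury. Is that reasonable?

Yes, provided you compare against vehicle controls. These cultures can shed cells without any treatment when they come from stock expanded for around thirty passages at ambient oxygen, and for such work I would have you grow them at 2% O₂ from the outset. Yours will be at passage 2 with Y-27632 present, and time in the freezer adds no passages. Your regular incubator is suitable.

Plate 224,000 cells per insert to give 200,000 cells/cm². Once they are confluent, usually after two to four days, feed differentiation medium from underneath only and let them mature for at least three weeks. Confirm cilia and mucins on spare inserts.

Randomly assign intact cultures to vehicle or to several excipient concentrations. Measure resistance before dosing and at fixed times afterward, subtracting the cell-free reading and multiplying by 1.12 cm². Express each value relative to that insert's starting resistance, and photograph the layer. If resistance drops and cells detach with increasing dose while the controls hold steady, you can attribute the injury to the excipient.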